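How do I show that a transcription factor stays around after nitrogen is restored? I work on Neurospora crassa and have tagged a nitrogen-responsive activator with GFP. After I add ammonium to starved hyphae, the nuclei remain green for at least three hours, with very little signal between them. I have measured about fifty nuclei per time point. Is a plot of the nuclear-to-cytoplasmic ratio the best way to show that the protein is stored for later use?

Most people would plot that ratio, but it follows GFP whether or not your activator is still attached. The tag resists proteases and can outlive its partner. In Trichoderma reesei, released GFP appears to linger in nuclei. It diffuses out in many other organisms, so image a GFP-only strain to see how it distributes in yours.

The deciding test is a time-matched Western blot. Freeze hyphae at every imaging time, extract them cold with protease inhibitors, and probe about 20 µg per lane with anti-GFP. Keep the membrane intact down past free GFP, near 27 kDa. Your controls are untagged hyphae, a much smaller amount of GFP-only extract, and a stable fusion handled identically.

From unsaturated bands, calculate intact fraction = full-length signal / all GFP-specific signal. If it remains high, your plot is reasonable. If it declines, use the full-length band, corrected for loading, to judge how much activator survives. Nuclear storage specifically calls for blotting nuclear fractions. With images alone, say that fluorescence persisted although the factor itself may have decreased.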